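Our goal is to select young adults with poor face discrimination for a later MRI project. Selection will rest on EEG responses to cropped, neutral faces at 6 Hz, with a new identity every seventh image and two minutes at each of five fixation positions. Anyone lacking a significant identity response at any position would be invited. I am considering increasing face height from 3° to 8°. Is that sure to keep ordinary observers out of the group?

The usual approach treats a nonsignificant recording as poor discrimination, but at 3° that would fill your scanner with ordinary observers. Faces that small weaken the identity response so much that only about one person in seven passes at all five positions. The base response almost always stays significant, concealing the problem.

No, enlargement alone will not secure your group. It does help, and 8° is a good choice. However, detection roughly levels off at 6.7°, and about a third of people still miss somewhere among five positions. Your selection rule needs to change too.

Record at 8°, pool occipitotemporal channels, and add identity harmonics one through nine, skipping the seventh. Test each person and position against neighboring bins at z > 1.64. Repeat any failed condition. If the failure recurs, record twice at each of the other positions, covering both eyes, the point below the nasion, the nose and the mouth overall.

Use the larger faces, and invite as candidate weak discriminators only those whose failures persist across repeats and positions.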